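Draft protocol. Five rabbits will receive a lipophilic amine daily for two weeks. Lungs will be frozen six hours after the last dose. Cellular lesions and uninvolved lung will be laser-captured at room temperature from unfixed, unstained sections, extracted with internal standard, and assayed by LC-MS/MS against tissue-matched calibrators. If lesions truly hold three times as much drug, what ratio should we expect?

Comments. Washout during staining is no concern, since the sections stay unstained.

However, the analyte has a longer history than its standards. Whatever it loses during that extra history escapes correction, and may vary with the material holding it.

Here, lesions may give up less of their original drug than lung, probably through decay or incomplete extraction. Expect a ratio that could fall well below three. A fourfold recovery gap would give 0.75, falsely favouring lung. Evidence across compounds is lacking, so anchor both tissues to homogenates before comparing them:

1. Reserve lung and closely trimmed lesions from each rabbit for conventional homogenization.
2. Test stability in both matrices, and minimize time at room temperature.
3. Estimate each tissue's recovery as the geometric mean of its per-rabbit microdissected-to-homogenate ratios, with a confidence interval.
4. Divide microdissected values by their own tissue's recovery, carry the uncertainty forward, and state which values were scaled.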